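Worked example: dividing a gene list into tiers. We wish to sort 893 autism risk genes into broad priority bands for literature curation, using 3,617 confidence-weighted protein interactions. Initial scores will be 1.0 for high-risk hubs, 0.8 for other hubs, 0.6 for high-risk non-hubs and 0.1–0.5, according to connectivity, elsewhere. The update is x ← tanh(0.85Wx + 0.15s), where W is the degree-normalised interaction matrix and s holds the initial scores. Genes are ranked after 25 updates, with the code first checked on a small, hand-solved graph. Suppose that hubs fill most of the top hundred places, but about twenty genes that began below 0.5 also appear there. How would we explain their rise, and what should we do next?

Each update weights neighbours' scores by 0.85 and a gene's own starting score by only 0.15. A low starter therefore climbs when much of its interaction weight links it to high scorers. The tanh compresses values without changing their order within an update, and 25 updates are enough for broad ranking, since 0.85²⁵ is about 0.02.

Would a slightly different damping value reorder the list? Scores vary smoothly with it, and at 0.8 or 0.9 the same neighbours still dominate each update. Near ties would swap and a few genes would cross a boundary, which matters little when assigning broad reading priorities.

The twenty genes rose because they sit close to hubs and high-risk genes in the weighted network. We should form the tiers as planned, keep these genes in the top band marked as promoted by their interactions, and list each one's main contributing partners. Curation can then begin with those links and each gene's own evidence for autism risk.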